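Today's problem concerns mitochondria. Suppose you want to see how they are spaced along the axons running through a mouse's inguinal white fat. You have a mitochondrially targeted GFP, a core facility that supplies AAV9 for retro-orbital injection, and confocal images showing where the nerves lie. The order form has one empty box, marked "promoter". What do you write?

Write EF1α. Many of you wanted hSyn1, because most nerves here contain synapsin. Yet that promoter fragment, delivered systemically in AAV9, can leave out the tyrosine hydroxylase (TH) and CGRP populations, and a GFP antibody won't bring them back. You would be describing mitochondria in a few unrepresentative axons. EF1α reaches both populations, with less adipocyte glare than CAG. Let counterstains or a Cre driver tell you whose mitochondria you are seeing. Experience differs between labs, so stain a pilot depot for TH and CGRP and check that each population carries your tag.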